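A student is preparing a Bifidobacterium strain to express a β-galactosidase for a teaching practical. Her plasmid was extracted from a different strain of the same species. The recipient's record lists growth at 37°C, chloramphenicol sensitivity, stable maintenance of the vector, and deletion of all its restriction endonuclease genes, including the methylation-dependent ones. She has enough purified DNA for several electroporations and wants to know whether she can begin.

**The usual approach is to use a relative's plasmid and expect some protection. What is its flaw?**

When the recipient has active restriction, mismatched methylation can perform worse than none. Plasmid from dam⁻ dcm⁻ E. coli is then the default unless a matched donor is available.

**Does that concern apply here?**

It does not, because this recipient has no restriction enzymes left to cut incoming DNA, however it is methylated.

**What should she do?**

She should electroporate the plasmid she has and select as usual. Remaking it in another host should gain her little.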